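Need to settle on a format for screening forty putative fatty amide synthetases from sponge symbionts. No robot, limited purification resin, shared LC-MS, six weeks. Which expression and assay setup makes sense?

I'd screen crude E. coli lysates and save the resin for hits. Active adenylating enzymes, such as GH3-like proteins, can make nothing detectable in cells, possibly because free fatty acid is scarce and fed acid becomes acyl-CoA. Order codon-optimised, His-tagged genes already cloned in pET, allowing three weeks.

- Grow BL21(DE3) in 24-deep-well plates, using 2 mL TB. Include empty vector and a known synthetase.
- Induce at OD 0.6 with 0.2 mM IPTG and shake for 24 hours at 18°C.
- Incubate lysates for an hour at 30°C, pH 8, with 5 mM ATP, 10 mM magnesium, pooled amines (1 mM each) and Triton-dispersed fatty acids, adding CoA if the family requires it. Run plain and 3-hydroxy acids separately, since plain ones may work better even for hydroxylated natural products.
- Extract with three volumes of methanol plus internal standard, then spin.
- Book LC-MS now. Eight-minute runs total about twelve hours.

Retest hits with individual substrates and without ATP, and purify the best five. Check negatives for soluble expression. Acyl-ACP-dependent candidates can usually be screened in whole cells.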